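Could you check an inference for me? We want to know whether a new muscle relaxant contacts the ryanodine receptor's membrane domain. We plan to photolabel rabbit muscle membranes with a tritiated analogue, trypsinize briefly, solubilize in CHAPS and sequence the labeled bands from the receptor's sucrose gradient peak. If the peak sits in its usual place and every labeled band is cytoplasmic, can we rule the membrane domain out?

You would be describing a whole protein from the part that survives a separation. When recovery depends on staying attached, loosely held parts vanish from the record. Some genome software does this by trimming sequence ends that fail to align, so that real genes appear absent.

Your map likewise includes only pieces that travel with the channel. The nicked receptor can sediment normally while leaving a large, heavily labeled membrane-spanning fragment near the top, probably loosened by detergent. The evidence is limited to one fragment, but it comes from the very domain you would be dismissing.

So you could not rule it out. Run every fraction and the pellet on gels, from digests labeled with and without excess competitor. Identify competable bands by sequencing or mass spectrometry, since the upper fractions can also hold labeled calcium pump. Then label and digest purified receptor, load it directly on a gel, and look for labeled bands that your peak lacks.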